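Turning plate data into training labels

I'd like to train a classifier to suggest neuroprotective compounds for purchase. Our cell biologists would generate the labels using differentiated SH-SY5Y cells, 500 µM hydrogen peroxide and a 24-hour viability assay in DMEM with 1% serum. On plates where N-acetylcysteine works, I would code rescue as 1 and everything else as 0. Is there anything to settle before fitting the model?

Verify the zeros, or your model could learn to reject protectants. Carnosic acid would get a 0 in your assay, although it protects these same cells in Neurobasal/B27. N-acetylcysteine works in both media, so your plate filter would let that error through.

Ask for negatives to be rerun after a day in either your DMEM or serum-free Neurobasal-A with 0.4% antioxidant-free B27. Use several peroxide doses around 500 µM, with 5 µM carnosic acid as a reference and vehicle-only, compound-only and cell-free controls. Collect viability and LDH release. Score each as 100 × (cotreated − peroxide only) / (uninjured − peroxide only), and compare media at matching damage, with confidence intervals.

**Comment:** What is DMEM actually doing? Don't we need to know that first?

**Reply:** The explanation is still open. DMEM might mask protection, or its injury, about half as large, might leave too little to rescue. The rerun covers both. If carnosic acid keeps its Neurobasal advantage at matching damage, judge negatives there. If stronger injury closes the gap, use DMEM with more peroxide. Either way, assign a 1 to anything that protects in either medium, and then train.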